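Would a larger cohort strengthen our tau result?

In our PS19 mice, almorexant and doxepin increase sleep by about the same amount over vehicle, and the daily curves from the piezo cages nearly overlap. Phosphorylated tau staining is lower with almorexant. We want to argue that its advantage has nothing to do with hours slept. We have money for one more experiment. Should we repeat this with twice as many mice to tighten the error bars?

Spend the money on EEG/EMG. Your cages infer sleep from immobility and steady breathing, both of which an awake mouse on doxepin can show. More mice would give you a more precise estimate of a possibly inflated number, and overlapping curves do not validate it.

It takes very little error. If a mouse is awake for twelve hours, miscalling an additional tenth of that time creates 72 minutes of false sleep, which could be your whole drug effect.

Record both signals in a subset given vehicle, almorexant and doxepin at your usual doses and hour, with washouts and balanced order. Score wake, NREM and REM hourly, keeping light and dark phases separate. Piezo minus EEG gives each treatment's bias, and true gain = piezo gain − (drug bias − vehicle bias).

Above all, compare the two drugs on EEG total and NREM sleep. Unless the confidence intervals exclude a substantial fraction of the gain, retune the doses by EEG. For now, more sleep, different sleep architecture and sleep-independent actions could each explain your staining.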